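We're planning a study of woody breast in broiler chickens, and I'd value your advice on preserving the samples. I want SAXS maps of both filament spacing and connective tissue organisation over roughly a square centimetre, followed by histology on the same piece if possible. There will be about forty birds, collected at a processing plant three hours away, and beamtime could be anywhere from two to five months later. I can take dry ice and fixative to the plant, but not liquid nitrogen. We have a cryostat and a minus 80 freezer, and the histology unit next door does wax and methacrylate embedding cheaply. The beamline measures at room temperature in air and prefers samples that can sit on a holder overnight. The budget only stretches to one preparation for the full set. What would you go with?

I'd fix in 10% neutral buffered formalin, measure the tissue wet in sealed cells, and embed it in wax afterwards. Embedding first is convenient and usually preserves fibre direction, but it can shrink the filament spacing by about a third. Wax also weakens the collagen peaks, and the methacrylate Technovit 9100 can erase them. Dry ice freezes slowly enough for ice crystals to damage both structure and histology.

At the plant, sample the same breast region at the same time post mortem, since rigor changes the spacing. Cut pieces about 15 by 15 by 4 mm along the fibres, pin them to cork without stretching, and notch a corner. Fix for 24 to 48 hours in at least ten volumes, then store at 4 °C in PBS with 0.02% sodium azide.

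Before beamtime, cut slices 1 to 2 mm thick and seal them between Kapton windows with a gasket and a little PBS. Include a buffer blank, and weigh a trial cell before and after a night on the bench to check for drying.

Fixation also alters the lattice, so treat spacings as comparisons between identically handled groups. Try to get two or three pilot pieces measured by mail-in or laboratory SAXS before collecting all forty. If the filament peaks are weak, test adding 0.25% glutaraldehyde, which preserves ultrastructure better but can hinder immunostaining.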